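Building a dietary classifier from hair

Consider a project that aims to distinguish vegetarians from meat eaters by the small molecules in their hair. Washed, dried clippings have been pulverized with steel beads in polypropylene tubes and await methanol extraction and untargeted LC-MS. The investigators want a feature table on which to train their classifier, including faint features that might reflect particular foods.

The classifier can only use signals that survive sample preparation. Steel beads scratch even reinforced tubes, and methanol added there extracts plastic contaminants that can suppress faint dietary signals. Blank filtering removes contaminant features but cannot recover suppressed ones.

Therefore, pour each dry powder, without beads or scraping, into a clean, tared tube. Weigh it, and only then add methanol. Correct for powder left behind by training on intensity divided by transferred mass. Evidence for the size of the benefit is limited, so compare milled blanks extracted with and without a transfer.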